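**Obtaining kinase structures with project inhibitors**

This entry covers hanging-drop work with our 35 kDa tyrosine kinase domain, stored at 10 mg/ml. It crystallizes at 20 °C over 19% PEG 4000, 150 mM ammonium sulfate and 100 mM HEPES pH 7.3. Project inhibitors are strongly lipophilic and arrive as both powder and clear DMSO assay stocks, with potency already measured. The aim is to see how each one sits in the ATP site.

1. Add 0.2 µl of 10 mM DMSO stock to 1 µl kinase plus 1 µl reservoir. Keep DMSO if it yields bound crystals, since nothing then needs fixing.
2. Include protein-free and inhibitor-free drops. Precipitate in the first indicates insoluble compound, while in the second it suggests poor tolerance of the solvent or reservoir. A clear stock is no guarantee, because DMSO loses most of its solvent power on dilution.
3. **If the compound precipitates heavily, replace the solvent before lowering the dose.** Precipitate can prevent crystal growth, but less inhibitor can mean lower occupancy.
4. Prepare 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Its micelles probably hold the compound in the drop.
5. For each milligram of powder, add a volume in microliters equal to 100,000 divided by the molecular weight. This gives 10 mM.
6. Repeat the drops and controls with both stocks side by side, because this vehicle has not been widely validated.
7. Inspect an omit map, since the kinase can crystallize empty.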